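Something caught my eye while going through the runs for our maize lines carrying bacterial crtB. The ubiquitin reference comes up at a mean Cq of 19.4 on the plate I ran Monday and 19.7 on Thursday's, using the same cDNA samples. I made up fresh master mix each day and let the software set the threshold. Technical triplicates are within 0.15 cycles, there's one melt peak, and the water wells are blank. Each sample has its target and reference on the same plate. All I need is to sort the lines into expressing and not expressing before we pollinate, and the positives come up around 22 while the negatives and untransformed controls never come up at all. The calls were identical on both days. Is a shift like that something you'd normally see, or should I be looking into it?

Yes, that's normal, and it doesn't need looking into. A shift of 0.3 cycles between plates is what you'd expect from fresh master mix and a threshold the software sets separately for each run.

It also can't affect your calls. Each sample's target and reference share a plate, and you're distinguishing a Cq of about 22 from no amplification at all. Tight triplicates, a single melt peak, blank water wells and identical calls on both days all say the assay is working well.

If you later want to compare expression levels across plates, use a fixed threshold for each primer pair and put one shared cDNA on every plate as a calibrator. For now, go ahead and pollinate using the calls you have.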